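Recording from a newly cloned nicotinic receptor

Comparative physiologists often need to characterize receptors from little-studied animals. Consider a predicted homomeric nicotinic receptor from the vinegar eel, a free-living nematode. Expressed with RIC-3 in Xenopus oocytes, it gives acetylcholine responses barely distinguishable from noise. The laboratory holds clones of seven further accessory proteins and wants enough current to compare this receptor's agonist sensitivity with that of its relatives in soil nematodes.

Candidates should be added to RIC-3 one at a time. Their effects do not sum, and two helpers that work separately may give little or no current together. Injecting the whole collection can therefore conceal a useful protein.

1. Prepare a baseline of receptor plus RIC-3, with a proven related receptor as a positive control. Use 12.5 ng of each cRNA in 50 nL.
2. Devote most oocytes to three groups, supplementing the baseline with NRA-2, NRA-4 or EMC-6. The NRA proteins need separate groups despite their reputed partnership. UNC-50, UNC-74, EAT-18 and MOLO-1 have lower priority.
3. Apply 100 µM acetylcholine to 12 to 15 oocytes per group, expecting variable responses of tens of nanoamperes. Compare groups on the same day and continue to at least day three, since currents on day two may be half as large.
4. Confirm the best group in another batch. Introduce further proteins individually, retaining a combination only if it outperforms the best single addition.
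5. If all single additions fail, test pairs. Equalize total RNA with an unrelated cRNA to distinguish interference from overloaded translation.
6. If responses remain too small for concentration-response curves, substitute the large intracellular loop of a well-expressing relative and screen again. Compare the reciprocal chimera with that relative to assess distortion. Such swaps can shift EC50 values and Hill slopes about twofold, so chimera pharmacology is approximate.

This procedure rests on limited evidence, and the ranking of helpers must be checked for each receptor. Some combinations do help, particularly with receptors that already function. Established sets, such as RIC-3, UNC-50 and UNC-74 for heteromeric levamisole receptors, should stay intact.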